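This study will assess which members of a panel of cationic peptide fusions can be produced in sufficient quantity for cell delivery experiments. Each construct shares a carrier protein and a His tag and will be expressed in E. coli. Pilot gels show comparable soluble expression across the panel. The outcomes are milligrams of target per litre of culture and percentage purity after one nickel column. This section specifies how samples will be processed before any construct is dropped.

Incubate half of each unclarified lysate with 0.2% sarkosyl for 15–18 hours at room temperature, and include 0.2% in its elution buffer. Process the other half conventionally. Soluble cationic fusions can bind nickel poorly, perhaps through tag masking, so rapid loading alone could wrongly eliminate usable constructs. Treatment can markedly improve capture while preserving folding, although evidence is limited to a few scaffolds. Blot both flow-throughs and washes, calculate yield as total eluted protein multiplied by fractional purity, and confirm function after dialysis before ranking constructs.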